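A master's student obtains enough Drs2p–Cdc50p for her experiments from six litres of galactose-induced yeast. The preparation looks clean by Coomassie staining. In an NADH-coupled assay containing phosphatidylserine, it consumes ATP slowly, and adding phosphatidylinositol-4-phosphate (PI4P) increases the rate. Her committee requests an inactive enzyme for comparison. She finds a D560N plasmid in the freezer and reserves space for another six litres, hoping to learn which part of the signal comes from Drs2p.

**1. Which construct should she use, and why?**

She should make E342Q, which alters the actuator domain's dephosphorylation motif. It lacks the specific ATPase activity, retains Cdc50p and purifies as well as wild type. D560N removes the phosphorylated aspartate but also drastically lowers expression of both subunits, so six litres will probably leave her far short. Contaminants that travel with the complex would be depleted too, and a lost signal would not identify its source. D560N remains useful when she needs no phosphoenzyme, because E342Q should still become phosphorylated.

**2. How should she decide how much to grow?**

She should first grow small wild-type and mutant cultures together and blot equal total membrane protein for both subunits. If both are already scarce, no purification change will restore them.

Next she should run pilot purifications and load eluates representing equal culture volumes beside serial dilutions of wild type. Loading equal amounts of Drs2p would conceal the shortage.

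She then calculates r = mutant yield per litre / wild-type yield per litre and grows 6/r litres, switching mutants if that is impractical. She must measure r herself, because the evidence is qualitative, covers only this complex overexpressed in yeast and supplies no fold value.

**3. How does she assign the activity and validate the control?**

She should assay every preparation with and without PI4P, keeping phosphatidylserine present, and take the difference as the complex's activity. Background that stays similar regardless of Drs2p content points to a contaminant, even with a clean gel. She should compare backgrounds per volume of equivalently prepared eluate, since concentrating a scarce mutant to match wild type could multiply its background by roughly 1/r.

A satisfactory control has wild-type amounts of both subunits, similar background and no PI4P response. Finally, she should confirm that it cannot rescue a strain lacking DRS2.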